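A test can be silenced by whatever arrives with its target. In seawater analysis, combining two extracts seems to promise more signal. Instead, negatively charged surfactants conceal positively charged ones, probably by pairing up with them so that the measuring dye cannot bind.

In sheep diagnostics, DNA from nasal swabs can reveal more mycoplasma carriers after tenfold dilution. The dilution thins out an inhibitor, possibly background DNA. In each case, supplying more sample also supplies more obstruction.

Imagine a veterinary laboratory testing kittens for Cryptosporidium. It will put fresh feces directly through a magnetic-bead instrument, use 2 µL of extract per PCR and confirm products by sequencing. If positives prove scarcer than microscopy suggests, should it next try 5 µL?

That would raise the dose of everything that survived extraction. Fecal residues are the counterpart of the masking surfactants and swab inhibitor, and can impede PCR in nearly all direct cat extracts. Still more infections could vanish. Dilution may help, as with sheep, but also thins scarce parasite DNA.

Try washing the feces before lysis. Under a fume hood, shake 100 mg with 1 mL of 2:1 chloroform:methanol in a resistant tube. Centrifuge, discard the liquids, dry all solids at 40°C and extract normally. This typically removes three to four cycles of delay, though its merit against bead beating is unknown. Confirm that known positives amplify at least as early, and test extracts with added control DNA, diluting or repurifying those that still delay it.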